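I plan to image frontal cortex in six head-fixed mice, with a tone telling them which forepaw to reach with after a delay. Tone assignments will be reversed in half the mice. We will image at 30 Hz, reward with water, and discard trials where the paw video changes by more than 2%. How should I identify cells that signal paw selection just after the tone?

A general preference for one pitch is the usual objection, and your reversed assignments should expose that. Less obvious is that your exclusion rule limits how much an animal does, while leaving it free to do different things on different trials. Brains both command and sense those small acts. A slight flexion of the cued paw could therefore get sensory or motor cells counted as selection cells.

In monkeys, instruction-specific movements can pass 1–2% video thresholds and may explain transient post-cue tuning. In mice, treat this as a suspicion to test before classifying cells. Keep continuous traces of both paws, with baselines taken before the tone. Within each mouse's retained trials, predict the instructed paw from motion during tone and delay, using cross-validated linear discriminant analysis and a shuffled-label comparison. Flag tuning as possibly movement-related wherever prediction succeeds. Then look for early paw-selective cells in the mice where it fails, and draw your candidates from them.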